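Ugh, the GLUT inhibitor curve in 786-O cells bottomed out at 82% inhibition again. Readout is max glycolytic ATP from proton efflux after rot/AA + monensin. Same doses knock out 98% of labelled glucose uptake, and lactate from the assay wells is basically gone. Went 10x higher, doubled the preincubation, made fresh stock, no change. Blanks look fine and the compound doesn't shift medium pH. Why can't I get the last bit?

You probably already have essentially complete inhibition. After rot/AA and monensin, even cells given no sugar can show an apparent glycolytic rate. With uptake down 98% and lactate gone, your last 18% is most likely that floor. Glycogen breakdown or an uninhibited transporter would still produce lactate.

Its source is uncertain, but I'd consider these:

1. The injections may release protons, through monensin's sodium/proton exchange and net ATP breakdown in cells with neither supply working. This may fade, so check later cycles and compare wells without monensin.
2. The cells may have a steady acid background, such as non-respiratory CO2, which blanks would miss. Measure it after the drugs, since earlier readings can be zero.
3. Residual respiration may contribute CO2. Check that oxygen consumption collapses after rot/AA, and replace those stocks if it doesn't.

On one plate, compare vehicle, your top dose, glucose-free medium with 50 mM 2-deoxyglucose, and that same control plus inhibitor. Give them all rot/AA and monensin, matching timing and pH and checking buffering in each medium. If the last three share a floor, refit with that as the bottom and report inhibition with and without subtracting it. Subtraction assumes vehicle wells share the background, so check that their acid exceeds lactate by about that much. If 2-deoxyglucose goes clearly lower, check that your lactate assay can detect 18% of the vehicle signal.

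Should the floor prove too variable to subtract, take your IC50 from lactate. There's no need to raise the dose again.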